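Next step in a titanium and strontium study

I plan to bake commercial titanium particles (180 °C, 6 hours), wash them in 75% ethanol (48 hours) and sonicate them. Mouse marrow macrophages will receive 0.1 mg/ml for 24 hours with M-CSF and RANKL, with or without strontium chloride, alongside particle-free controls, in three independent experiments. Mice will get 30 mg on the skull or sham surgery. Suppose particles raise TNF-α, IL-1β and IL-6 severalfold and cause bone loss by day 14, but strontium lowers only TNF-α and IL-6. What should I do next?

Let's first ask whether we can attribute the response to titanium. Endotoxin sticks to particles and induces these same cytokines. However, six hours at 180 °C is a substantial depyrogenation treatment, followed here by prolonged washing. Enough would have to survive to drive both the culture and skull responses, which is unlikely with clean subsequent handling. An endotoxin assay on the particle suspension, with spike recovery, is reasonable batch documentation, but we have no reason to restart.

Does unchanged IL-1β undermine the strontium result? Its release depends on inflammasome processing as well as transcription, so it can behave differently from TNF-α and IL-6. Its persistence also argues against wholesale suppression of the cells, although a viability reading would exclude leakage from dying ones.

We can therefore treat this as particle-induced inflammation that strontium partly suppresses, and next test whether that protects bone. We should compare sham, particles plus vehicle, and particles plus strontium at two doses, measuring day-14 bone loss by micro-CT, TRAP-positive osteoclasts and local cytokines. In parallel, we can examine osteoclast formation and NF-κB activation in culture. We should report IL-1β as unchanged, and pursue it if substantial bone loss persists despite strontium.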